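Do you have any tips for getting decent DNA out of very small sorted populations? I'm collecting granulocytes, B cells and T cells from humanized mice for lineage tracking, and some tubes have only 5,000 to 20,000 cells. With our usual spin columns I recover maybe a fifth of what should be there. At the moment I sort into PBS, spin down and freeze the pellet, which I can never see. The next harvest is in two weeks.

Sort straight into lysis buffer and skip the pellet. You're probably losing many of the cells at the spin, since small numbers in plain PBS stick to plastic and pellet poorly, and a standard column then loses more.

I'd collect into low-bind tubes containing 100 µl of 20 mM Tris pH 8, 10 mM EDTA and 1% SDS, kept at room temperature so the SDS stays dissolved. Allow for 20,000 cells adding roughly 20 to 80 µl, depending on the nozzle. Add proteinase K to 0.2 mg/ml promptly, especially for nuclease-rich granulocytes, digest at 56°C for an hour, and freeze if needed. Clean up with 1.8 volumes of SPRI beads, wash twice with 80% ethanol, and elute in 20 µl of warm Tris for ten minutes without overdrying the beads.

If you prefer columns, use QIAamp DNA Micro with carrier RNA, bearing in mind that carrier distorts quantification. If you must pellet, use PBS with 2% serum, spin at 500 g for ten minutes in a swinging bucket, and leave 20 µl behind.

At about 6 pg per cell, your ceiling is 30 to 120 ng, so measure by Qubit HS or qPCR. Before the harvest, rehearse with 5,000 spare cells and check that the stream hits the liquid. Record the sorted counts too, since small samples miss clones by chance.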